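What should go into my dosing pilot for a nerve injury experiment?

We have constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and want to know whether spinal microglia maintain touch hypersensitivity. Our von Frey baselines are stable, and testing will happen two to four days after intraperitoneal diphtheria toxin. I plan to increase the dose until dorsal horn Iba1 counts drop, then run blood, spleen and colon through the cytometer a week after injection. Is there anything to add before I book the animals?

Best answer: Add lung, a low dose and a day 1 harvest. Interstitial macrophages in adult lung strongly express Tmem119 and Cx3cr1, and it takes only around a tenth as much toxin to remove them as to reduce microglia. After a low dose they drop within hours, begin returning around day 3 and look normal by a week. Your plan could miss both the organ and the moment.

Start by looking up both genes across organs, or staining for them, to complete your tissue list. Rank populations by present Cre protein and strong Cx3cr1 promoter activity. Don't rely on a lineage reporter, since labeled cells, such as peritoneal macrophages, can survive a low dose.

Then inject separate groups once with 0, 50, about 150 or 500 ng per mouse, and treat receptor-negative littermates too. Go higher or repeat only if microglial loss is inadequate. Take cord, brain and peripheral tissues together on days 1, 3 and 7, plus your other testing days.

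For lung cytometry, gate live CD45-positive cells and first split off alveolar macrophages (F4/80-positive, CD11c-high), whose numbers would otherwise swamp the change. Within the remainder, select low-side-scatter, CD11b-positive, F4/80-positive cells. The CD64-positive ones are interstitial macrophages, which you subdivide by CD206. The CD64-negative ones are monocytes, which you subdivide by Ly6C. Track inflammation with neutrophil and eosinophil counts.

Finally, compare absolute numbers between doses. If nothing hits only microglia, keep a low-dose arm in the pain experiment, after verifying that its lung cells stay depleted and its microglia intact throughout testing. Altered thresholds there would argue against a purely microglial explanation. That arm won't cover other high-dose effects, such as lung monocyte loss.

Treat the dose ratio as a rough guide from one cross. Don't assume that 500 ng clears most spinal microglia or that lung depletion alters pain. Measure both, and titrate again for a new lot, route or driver.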